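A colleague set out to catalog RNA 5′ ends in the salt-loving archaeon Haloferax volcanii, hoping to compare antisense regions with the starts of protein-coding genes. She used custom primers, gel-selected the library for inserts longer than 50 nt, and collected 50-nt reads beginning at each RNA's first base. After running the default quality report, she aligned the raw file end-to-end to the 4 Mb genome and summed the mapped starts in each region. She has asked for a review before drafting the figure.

Size-selected libraries can still contain many inserts below the chosen cutoff, enough for roughly half the reads to extend into the 3′ adapter. Her alignment would reject any with more than a few adapter bases, and a default report can overlook custom tails. If antisense regions tend to give shorter products, her comparison undercounts them. Whether that happened is unknown until she examines the reads, so I recommend the following revision.

The essential change is to locate her own adapter in the raw file and chart its starting positions. Should it be uncommon, with almost all reads mapping at full length, her alignment can stand. Otherwise she should cut it away without disturbing the 5′ ends, log the insert lengths, and realign trimmed and adapter-free reads end-to-end.

Reads that still fail should be tested as successively shorter exact 5′ prefixes, losing one base per pass and leaving the pool at their first match. A lower limit of 14–16 nt is reasonable, subject to a check with shuffled reads. The expected number of accidental hits is 2G/4^k for genome size G and prefix length k, or about 0.03 at 14 nt here. Anything shorter belongs in a separate, tentative list. The increase in mapped reads should be consistent with the supply of sufficiently long adapter-bearing reads, and recovered ends should cluster at established starts.

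The other major change is to replace her single sum with counts by length, because different loci may dominate different lengths. She should score the first base by strand, assign 1/n to each of n tied locations, and distinguish full-length reads, short inserts verified by adapter, and other rescued prefixes. Only adapter shows that an insert really ended.

The figure should then plot, for each length, the regions' proportion of mapped reads divided by their proportion of the genome. It should include non-promoter controls and a line at 1 for uniform coverage. I would trust a difference that also holds among unique alignments, with adapter present in every short read.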